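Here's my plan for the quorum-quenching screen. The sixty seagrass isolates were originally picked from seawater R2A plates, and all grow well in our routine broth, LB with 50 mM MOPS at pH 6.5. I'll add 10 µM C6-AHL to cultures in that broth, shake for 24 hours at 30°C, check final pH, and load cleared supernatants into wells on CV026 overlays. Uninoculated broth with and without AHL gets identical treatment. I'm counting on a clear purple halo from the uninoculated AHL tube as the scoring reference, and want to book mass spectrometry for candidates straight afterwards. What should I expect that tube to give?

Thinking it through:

Could the AHL disappear without any bacteria? The main route is opening of the lactone ring, which speeds up with alkalinity and heat. That would worry me in a seawater medium near pH 8. But seawater R2A was only used for isolation. The incubation is in LB buffered at pH 6.5 and held at 30°C. MOPS is at the low end of its range there, yet a sterile tube has no growth to push the pH up. I expect some loss over 24 hours, with much of the AHL intact.

Could it be present and still give no colour? That seems unlikely. C6-AHL is the standard inducer for CV026. A 50 µL well, for example, would receive 0.5 nmol before any loss. That is comfortably detectable, even if half has gone. A small volume of mildly acidic LB should not harm the overlay.

Might anything else turn the reporter purple? CV026 does not make its own AHL, and plain LB should not induce it. Your broth without AHL tests that directly. So I would trust a halo to reflect the added compound.

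Does the reference remain fair for the cultures? Growth can make LB alkaline and mimic quenching, but you buffer it and check the final pH. Poor growth could hide a real degrader, but all sixty isolates grow well in this broth. A supernatant could also inhibit the reporter while leaving AHL intact. That would not affect the reference tube, and mass spectrometry is the right next step to distinguish it from degradation.

I am confident the uninoculated AHL tube should give a clear purple halo, with none from the broth lacking AHL. Go ahead with the screen and book the mass spectrometry.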